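Dear Tomas,

Why would a fly geneticist turn the water bath down? A heat-activated gene can launch DNA replication across salivary gland nuclei, but they start more nearly together after 35°C than after the customary 37°C. The stronger shock probably stalls transcription, from which cells emerge at different times.

Implant makers have their own reason for restraint. Growing a water-loving polymer on a hydrogel can prevent scarring when the chains stay short, yet worsen it when they grow long, probably by roughening the surface. By different routes, both treatments overshoot.

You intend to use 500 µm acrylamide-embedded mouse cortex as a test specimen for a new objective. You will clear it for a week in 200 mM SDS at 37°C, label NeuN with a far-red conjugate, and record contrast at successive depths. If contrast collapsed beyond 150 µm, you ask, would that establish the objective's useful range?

Your test assumes that the most thoroughly processed specimen is the best one. Wherever a treatment does harm alongside good, that assumption can fail. The week in SDS is your hotter bath or longer chain, and it may leave little label in the interior. You would then underrate the lens for failing to see something that was never stained.

In these sections, antibody labeling can peak after one to two days and lose depth by three, probably because the epitopes suffer. This isn't seen everywhere, so try one, two and three days beside your week. Stain for 18–24 hours, image through the full thickness on a trusted objective at constant settings, and compare brightness and half-signal depth. Pick the best profile, stain for three days, and confirm that the centre is labeled before testing the new lens.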